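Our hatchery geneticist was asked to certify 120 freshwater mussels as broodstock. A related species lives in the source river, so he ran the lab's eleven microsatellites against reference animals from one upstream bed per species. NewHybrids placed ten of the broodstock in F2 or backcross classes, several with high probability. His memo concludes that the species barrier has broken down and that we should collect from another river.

I would not approve this conclusion yet, because two fully isolated species could yield the same memo. Repeat markers often mutate to matching sizes, and eleven loci may be too few to average out the coincidences. High probabilities offer no protection. Something like a tenth of pure animals can be misassigned, though that estimate is loosely supported and he needs one for mussels.

He should widen the references to pure beds close to and remote from the source, then generate artificial parentals, F1s, F2s and backcrosses. Running these under unchanged settings gives f, the proportion of parentals labeled hybrid. If ten is within the plausible spread around 120 × f, the count demonstrates nothing about the barrier.

He should also see which calls persist after dropping the references, splitting the sample and switching to Structure with two clusters. Unstable calls deserve little trust, although Structure's silence alone cannot clear an animal. Thousands of SNPs from the ten and the references would settle their ancestry. For now, set those mussels aside as unconfirmed and postpone changing rivers.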